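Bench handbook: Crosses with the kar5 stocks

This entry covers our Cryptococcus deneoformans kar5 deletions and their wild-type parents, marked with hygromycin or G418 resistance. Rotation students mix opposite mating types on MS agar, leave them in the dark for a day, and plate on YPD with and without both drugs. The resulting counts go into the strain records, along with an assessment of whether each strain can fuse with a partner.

Each double-resistant colony arises through fusion followed by growth. Nuclei often merge early in this species, so blocking karyogamy can limit growth despite dikaryon formation.

1. Also plate fourfold more cells, because even one kar5 parent may leave only a quarter of the colonies.
2. Calculate selective/nonselective counts, corrected for dilution, to measure recovery.
3. Label one parent fluorescently and score signal transfer in about 100 conjugating pairs at 24 hours, because this requires no outgrowth.
4. Normalize both measures to wild type. Record defective fusion only if transfer falls, since low recovery alone suggests, without proving, later loss.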